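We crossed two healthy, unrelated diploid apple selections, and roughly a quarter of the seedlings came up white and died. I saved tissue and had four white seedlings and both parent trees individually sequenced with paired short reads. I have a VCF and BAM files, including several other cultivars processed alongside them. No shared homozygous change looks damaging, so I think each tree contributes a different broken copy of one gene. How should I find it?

Most people would first ask for genes with one variant called only in the seed parent and another only in the pollen parent. That makes the answer depend on two parental calls being right. If each carrier is missed independently with probability m, you lose 1 − (1 − m)² of the true pairs seen in the seedlings, or roughly 2m. Misses cluster around simple repeats and can look like confident reference genotypes. Work in this order instead.

1. Set the trees' genotypes aside. List every gene where all four seedlings share two or more rare heterozygous variants in coding sequence or splice regions. Include genes with no known chloroplast role. This step matters most.

2. Record whether each variant was called in the seed parent, the pollen parent, both or neither.

3. Rank pairs with one allele from each tree first, and keep those with an unplaced allele. It could reflect a missed call, a mosaic tree or a common artifact.

4. View all six alignments at every unplaced allele, however good the genotype score. Compare supporting reads, total depth, strand balance and nearby indels. Seedling-like reads in a tree favor inheritance, whereas low coverage leaves the question open. A matching signal across your other cultivars suggests an artifact.

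5. Eliminate a pair on inheritance only when reads justify it, for example when one green tree plainly has both alleles and the trait is fully penetrant. A lone homozygote beside a repeat in a diversity database is insufficient, because it may also be miscalled.

6. Confirm the alleles and their segregation by Sanger sequencing, and examine RNA for any predicted splicing defect.

Expect extra candidates from artifacts and variants on the same chromosome copy. Alleles missed in the seedlings remain invisible, and deletions need their own search. Evidence for the size of the benefit is thin, so run the strict query too and account for each gene it removes.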